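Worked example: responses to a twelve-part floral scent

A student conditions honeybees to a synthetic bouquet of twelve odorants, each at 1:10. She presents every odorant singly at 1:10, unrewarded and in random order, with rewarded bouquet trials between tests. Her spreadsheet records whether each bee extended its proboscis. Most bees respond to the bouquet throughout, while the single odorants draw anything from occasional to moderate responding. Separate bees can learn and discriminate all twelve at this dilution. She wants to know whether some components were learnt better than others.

Analyse the scores already collected at the training concentration, using the usual tests for paired yes/no data.

Such scores can mislead when every component draws about as many responses as the blend. A strong stimulus can release extension even from a weak memory, and the remedy is then to test all components about tenfold below the weakest training concentration. Here, however, the single odorants draw only occasional to moderate responding. No ceiling is compressing them, and further dilution could simply push them all towards zero.

1. Retain the bees that kept responding to the bouquet, and state how many were excluded. Silence from a bee that has stopped responding altogether says little about any one component.
2. Arrange the data with one row per bee and one column per stimulus, entering 1 for extension and 0 otherwise. Use the same bouquet trial as the reference for every bee, scored before sucrose was given.
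3. Calculate the proportion responding to each stimulus, with a confidence interval.
4. Apply Cochran's Q across the twelve odorants to ask whether their response rates differ. This test allows for the same animals having met every stimulus.
5. Compare each odorant with the bouquet by McNemar's test. Twelve comparisons give a threshold of 0.05/12, or about 0.0042. Use the exact version when few bees respond differently to the two stimuli.
6. Present the proportions beside the tests. A nonsignificant comparison does not show that an odorant was learnt as well as the bouquet, and small gaps between neighbouring odorants do not establish their order.

Because the control bees could learn and discriminate every odorant at 1:10, low responses can reasonably be read as weaker learning within this bouquet. The student should confine her conclusion to it, since the same odorants may rank differently in another mixture.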